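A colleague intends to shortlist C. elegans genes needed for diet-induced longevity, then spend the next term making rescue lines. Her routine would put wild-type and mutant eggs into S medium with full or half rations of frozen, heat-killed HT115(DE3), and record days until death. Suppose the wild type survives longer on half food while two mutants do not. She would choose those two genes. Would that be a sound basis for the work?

Survival counted from the egg includes any time spent in larval arrest. In liquid culture on this heat-killed food, halving a ration that sustains normal development can send larvae into dauer, a response that takes far greater dilution with live bacteria. The support for this is experience with the cultures, not a systematic dose series, but a term's work should not depend on the food having slack.

Her wild type could outlast its controls by sitting in dauer, and the two mutants could simply differ in whether they arrest. Death dates alone cannot separate that from a difference in adult aging.

To keep restriction from hatching, she would need to show that every genotype matures on the reduced ration, using triplicate wells of 25–50 eggs at each food level, adult counts on days 3–5, and 1% SDS survival to identify dauers.

The better design here is to raise each genotype on a proven full ration, verify adulthood, then wash and divide it between full and half food. Whether half food benefits adults is for the wild-type comparison to establish. She should build rescue lines only for mutants that lack an extension seen in wild-type worms restricted as adults.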